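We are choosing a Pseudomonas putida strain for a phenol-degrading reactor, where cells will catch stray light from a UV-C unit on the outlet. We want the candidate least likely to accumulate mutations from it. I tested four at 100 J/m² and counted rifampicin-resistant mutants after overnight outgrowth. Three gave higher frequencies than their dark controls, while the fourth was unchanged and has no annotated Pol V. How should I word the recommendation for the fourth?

Hold the recommendation. Your fourth strain may just be the easiest to kill, leaving few mutants to count. A pseudomonad that looks flat at 100 J/m² can respond severalfold to weak exposure, even without Pol V, and weak exposure is what your reactor will supply.

Compare all four at 0, 2, 5, 10, 20 and 100 J/m², counting survivors before outgrowth. For each dose, calculate median irradiated mutant frequency over median dark frequency. Go lower if 2 J/m² responds most or kills heavily. Base your choice on doses the strains survive well.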